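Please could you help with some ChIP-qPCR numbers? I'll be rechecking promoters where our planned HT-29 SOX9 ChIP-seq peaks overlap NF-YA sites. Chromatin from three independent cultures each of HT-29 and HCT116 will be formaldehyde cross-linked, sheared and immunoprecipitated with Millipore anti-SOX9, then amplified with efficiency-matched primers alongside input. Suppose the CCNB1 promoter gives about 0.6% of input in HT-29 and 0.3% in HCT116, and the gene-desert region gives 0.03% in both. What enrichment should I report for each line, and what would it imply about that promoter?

Dividing promoter recovery by gene-desert recovery, I get 0.6/0.03 = 20 for HT-29 and 0.3/0.03 = 10 for HCT116. Input normalisation accounts for copy number, and the backgrounds match.

If the conclusion later proved wrong, what would these controls have missed? One possibility is that the antibody also recognises NF-Y, which would recover CCNB1 while leaving the desert clean. That would need substantial recognition of an unrelated protein. SOX9 is an HMG-box factor, whereas NF-Y consists of NF-YA and two histone-fold subunits, so I have no reason to expect a shared epitope. Overlapping peaks aren't evidence of cross-reaction, and I consider it unlikely.

A more ordinary possibility is that an open, active promoter comes down nonspecifically more readily than a gene desert. That could inflate the ratios, but it would need to reach ten- to twentyfold to explain them entirely. My rough expectation is a few-fold at most in a well-washed ChIP. An active promoter without a SOX9 peak would measure that contribution, and SOX9 depletion would be the strongest specificity test, since your ChIP-seq and qPCR could share an antibody artefact.

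Finally, formaldehyde captures proteins held through other proteins, so SOX9 could be tethered by NF-Y. That is quite plausible, but it would still count as occupancy.

I'd report about 20-fold enrichment over the gene desert in HT-29 and 10-fold in HCT116, alongside the percent-input values and the spread across cultures. This supports SOX9 association with the CCNB1 promoter in both lines, with about twice the ChIP signal in HT-29. It doesn't by itself show direct DNA binding, regulation of CCNB1 or exactly twice the occupancy, since cross-linking and recovery can differ between lines.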